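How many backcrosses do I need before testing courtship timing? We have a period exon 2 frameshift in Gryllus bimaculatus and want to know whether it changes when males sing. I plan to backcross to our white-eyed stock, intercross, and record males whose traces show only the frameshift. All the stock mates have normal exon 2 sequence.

Clear the mates first, because each backcross could introduce another mutation. That strain can harbor a large, knockout-like period deletion spanning exon 2, although how widely is unknown. The deleted chromosome yields no amplicon, so carrier mates read as normal and frameshift/deletion sons read as homozygous edits.

Measure exon 2 by locally validated qPCR against a single-copy autosomal gene. Accept mates near a ratio of 1 and reject those near 0.5. Investigate any blank PCR as a possible deletion homozygote. Before recording a mutant male, confirm that he has two copies and that both parents carried the frameshift.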